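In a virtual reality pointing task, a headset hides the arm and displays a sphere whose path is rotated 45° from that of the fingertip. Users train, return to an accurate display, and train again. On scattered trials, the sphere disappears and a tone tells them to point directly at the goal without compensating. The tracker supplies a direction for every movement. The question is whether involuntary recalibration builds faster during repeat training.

On an ordinary movement, hand angle is H = I + A, where I is recalibration and A is deliberate aim. The tone is meant to remove A. If switching sometimes fails, an average fraction λ survives, giving P = I + λA. Subtracting the first exposure from the second yields

ΔP ≈ ΔI + λΔA.

Identical schedules do not remove the last term, because users must discover their strategy initially but merely recall it later. Suppose ΔA is 25° and λ is 0.2. A true loss of 2° then appears as a gain of 3°. Since λ is not directly measured, we cannot confidently correct for it.

The first equation offers a way out: I = H − A. Collect intended aim before every movement in both exposures and subtract it. Alternatively, bring A near zero by fixing the sphere's path 15° off target and telling users to ignore it. Confirm either measure with ten closing no-feedback cycles after equal pauses.

Finally, ΔI itself includes suppression caused by washout feedback. Wash out fully, then judge any reduction against first-time learners given matched practice with the accurate display.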